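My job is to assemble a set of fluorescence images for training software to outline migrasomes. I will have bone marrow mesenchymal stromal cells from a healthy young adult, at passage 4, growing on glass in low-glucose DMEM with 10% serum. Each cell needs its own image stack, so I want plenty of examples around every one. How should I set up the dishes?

I should coat the glass with poly-L-lysine at 5 µg/cm² and fix at about 24 hours. My habit would be fibronectin, since migrasomes form behind crawling cells. But these cells also make them by pulling back an edge, and at 24 hours they carry more per cell on poly-L-lysine than on fibronectin, laminins, collagen IV or bare glass. On the first run I'll include fibronectin at the same dose and count after staining with fluorescent wheat germ agglutinin. Unless poly-L-lysine fails to beat it, I'll collect the training images on poly-L-lysine.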